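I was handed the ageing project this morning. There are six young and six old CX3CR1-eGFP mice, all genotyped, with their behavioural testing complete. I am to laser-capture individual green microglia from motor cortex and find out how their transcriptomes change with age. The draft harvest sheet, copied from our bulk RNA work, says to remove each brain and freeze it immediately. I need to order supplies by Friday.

That sheet would protect the RNA, but I would probably struggle to see my cells, since eGFP is usually dim in fresh-frozen sections. Fixing would trade that problem for less and poorer RNA. What I need is sucrose on unfixed brains, and I must decide now, because I cannot count on rescuing them once frozen.

I will rewrite the harvest as 20 ml PBS perfusion, 20 ml of 20% sucrose in PBS, and a cold night in 30% sucrose in PBS. Only then will the brains go into −40 °C isopentane and the −80 °C freezer. The delay feels wrong, but it is compatible with a RIN over 8.

My frozen 8-µm sections will get one minute each in 70%, 95%, 100% and 100% ethanol, two five-minute xylene changes, and an hour or more of vacuum. I will finish each capture session within three hours, building towards 400 cells per mouse.

As this rests on one laboratory's experience, an extra animal goes first. I want recognizable microglia after drying and a good RIN from the remaining section.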